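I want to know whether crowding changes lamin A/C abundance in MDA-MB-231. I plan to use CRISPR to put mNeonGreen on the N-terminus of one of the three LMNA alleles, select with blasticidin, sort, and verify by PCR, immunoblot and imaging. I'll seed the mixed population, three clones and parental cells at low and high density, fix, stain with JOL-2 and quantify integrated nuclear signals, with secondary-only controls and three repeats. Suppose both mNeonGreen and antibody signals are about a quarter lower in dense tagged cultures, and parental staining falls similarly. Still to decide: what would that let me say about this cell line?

What differs between dense and sparse cells besides lamin abundance? I first think of antibody access. Crowding changes nuclear shape and lamina packing, which could mask the JOL-2 epitope, and a secondary-only control wouldn't reveal that. But mNeonGreen needs no epitope, so masking can't explain its matching fall. Conversely, an oddity of the tagged allele or a clone can't explain the fall in parental cells. Separate artefacts would have to coincide in direction and size, which seems unlikely.

Could both signals share an error? Crowded nuclei may be taller, so a thin optical section could miss more of them in both channels. That wouldn't cancel, but integrating background-subtracted signal through the whole nucleus, as I should for a total, leaves little room for a 25% loss in a monolayer.

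Dense cultures might also contain more G1 cells, with smaller nuclei. If lamin doubled over the cycle and roughly 45% of sparse cells were in S or G2, I would need almost complete G1 arrest to lose a quarter. MDA-MB-231 is poorly contact-inhibited, so I would expect a partial contribution at most, and it would still be a real change in protein per nucleus.

I could therefore say that dense culture lowers lamin A/C per nucleus by about a quarter in MDA-MB-231 under these conditions, and that the tagged allele tracks the overall pool. That would not tell me whether lamin A or C changes more, whether concentration in the lamina falls, or whether mechanical crowding itself is the trigger.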